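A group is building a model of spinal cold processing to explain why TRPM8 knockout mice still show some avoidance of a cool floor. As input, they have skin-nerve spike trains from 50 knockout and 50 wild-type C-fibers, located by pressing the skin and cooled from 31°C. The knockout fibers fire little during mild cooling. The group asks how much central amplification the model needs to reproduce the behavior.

**1. The usual approach is to fit amplification to the average recorded response. What is wrong with that?**

The average may omit the fibers that matter most. A class absent from 50 units could still represent about 3/50, or 6%, even if mechanosensitive. If it fires strongly during mild cooling, the model will mistake missing input for central amplification.

**2. What should be measured before fitting?**

Both genotypes need a separate search with cold. Keep the skin at 33–35°C under rapid flow, so fibers with warm thresholds remain detectable. Pass a 1 cm³ piece of ice slowly above the corium without contact. Isolate each promptly firing unit, allow rewarming, then record a 60-second ramp to about 7°C. Test at least 100 knockout filaments, with comparable wild-type effort, and log every one.

**3. How should the two samples enter the model?**

The mechanical sample supplies the percentage of responders, and the ice sample supplies firing profiles for any sparse class. Pooling would overweight strong responders. A few hits leave that class's abundance uncertain, so vary it from near zero to about 6% and check whether extra amplification is still needed.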